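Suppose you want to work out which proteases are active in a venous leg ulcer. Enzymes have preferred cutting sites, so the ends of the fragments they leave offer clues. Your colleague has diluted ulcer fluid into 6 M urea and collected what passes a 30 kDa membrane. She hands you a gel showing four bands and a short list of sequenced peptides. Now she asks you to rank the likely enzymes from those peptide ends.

Your ranking has to wait, because urea by itself leaves many peptides unrecovered, and their cleavage sites go missing with them. Both her gel and her list are affected. Send her back to the original fluid. She should incubate portions for half an hour in urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid, and only then filter them. If an additive brings out more bands, the preparation was restricting your view. Rank the proteases using whichever extraction identifies the most unique peptides.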